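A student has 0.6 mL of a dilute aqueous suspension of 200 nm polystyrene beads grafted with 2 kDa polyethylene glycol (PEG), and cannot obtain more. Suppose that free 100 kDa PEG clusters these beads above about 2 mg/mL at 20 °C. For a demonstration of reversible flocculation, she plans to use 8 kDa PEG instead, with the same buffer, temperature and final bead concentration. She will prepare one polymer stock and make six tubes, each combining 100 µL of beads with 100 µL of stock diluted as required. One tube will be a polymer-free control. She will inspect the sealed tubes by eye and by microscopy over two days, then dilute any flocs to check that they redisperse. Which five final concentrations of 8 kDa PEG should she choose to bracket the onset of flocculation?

Free polymer clusters beads because coils are excluded from the narrow gap between them, leaving the surrounding osmotic pressure to push them together. The attraction at contact scales roughly as the number of coils per volume times the square of their radius. At equal mass concentration, 8 kDa PEG supplies 12.5 times as many coils as 100 kDa PEG, each about a quarter as wide. These changes nearly cancel, suggesting an onset near 3 mg/mL. Scaling instead by the concentration at which coils overlap suggests about 14 mg/mL. It is tempting to place all five tubes around those figures.

Both estimates, however, assume that the two polymers meet the same kind of surface. These beads carry a soft layer of 2 kDa PEG, probably a few nanometers thick. A 100 kDa coil, with a radius near 15 nm, sees something close to a hard wall. An 8 kDa coil, with a radius near 4 nm, is comparable in size to the layer and may partly enter it. That reduces the excluded region, while the grafted chains still resist being pressed together. The attraction could therefore be much weaker than calculated, moving the onset to tens of mg/mL or beyond. We can be fairly sure of the direction, but not the size, because the grafting density is unknown.

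Other concerns matter less. Buffer, temperature and bead concentration are unchanged, so they should not shift the comparison. Bridging is unlikely because free PEG has little tendency to stick to a PEG coat, and the dilution test will check reversibility. Concentrated PEG does slow collisions and settling, but two days and a microscope should reveal clusters even if nothing sinks.

The six tubes use every drop of her beads, so a narrow series that stays dispersed would be a costly miss. A coarse bracket is enough for a demonstration, which favors roughly threefold steps from below the hard wall estimate to far above it. Mixing equal volumes also means that the stock must be twice the highest final concentration.

She should prepare a 300 mg/mL stock in her buffer and use final concentrations of 2, 6, 18, 50 and 150 mg/mL, alongside the control. This is likely, though not certain, to span the onset. The stock will be viscous, so she should pipette slowly and mix thoroughly.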